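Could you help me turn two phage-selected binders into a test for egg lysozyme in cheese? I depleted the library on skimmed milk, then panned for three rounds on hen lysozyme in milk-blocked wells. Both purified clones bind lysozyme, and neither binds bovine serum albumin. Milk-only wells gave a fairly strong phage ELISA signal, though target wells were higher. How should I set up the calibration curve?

Before calibrating, test both clones against purified bovine α-lactalbumin, noting whether it is calcium-depleted. This milk protein shares lysozyme's fold, and clones that bind both equally well can survive milk depletion. Your milk-only signal makes the check urgent, and a negative albumin result cannot replace it.

Titrate both proteins in twofold steps from about 0.08 to 10 µM, using the same orientation and fitting model. Calculate Kd(α-lactalbumin)/Kd(lysozyme). A ratio near one means no discrimination, so residual whey could read as egg. Calibrate only with a clone that clearly prefers lysozyme.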